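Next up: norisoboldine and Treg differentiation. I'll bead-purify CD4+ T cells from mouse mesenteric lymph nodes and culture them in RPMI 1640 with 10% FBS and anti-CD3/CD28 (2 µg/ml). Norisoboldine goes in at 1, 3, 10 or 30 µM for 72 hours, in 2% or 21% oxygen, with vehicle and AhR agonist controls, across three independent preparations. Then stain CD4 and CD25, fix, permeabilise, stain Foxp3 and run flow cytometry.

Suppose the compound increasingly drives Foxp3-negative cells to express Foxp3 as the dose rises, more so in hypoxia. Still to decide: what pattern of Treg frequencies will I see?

The CD25+Foxp3+ share of CD4+ cells should rise with dose, peaking at 30 µM, with a larger increase over matched vehicle at 2% oxygen than at 21%. The 1 µM cultures may barely differ from vehicle, which will contain some pre-existing Tregs.

Could cell death distort this? Killing both subsets equally would leave the percentages unchanged. Hiding the rise would require preferential loss of Foxp3+ cells, while doubling their frequency by death alone would mean losing over half the Foxp3-negative cells. Nothing here suggests such selective toxicity, and each oxygen level has its own vehicle control. I expect two rising curves, with the hypoxic one steeper.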